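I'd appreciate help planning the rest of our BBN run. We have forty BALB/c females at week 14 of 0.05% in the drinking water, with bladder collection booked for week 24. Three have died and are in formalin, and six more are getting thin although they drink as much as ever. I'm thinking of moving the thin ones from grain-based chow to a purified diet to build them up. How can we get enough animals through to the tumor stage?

They have probably reached it already. The leading explanation is invasive urothelial cancer of the ureter or renal pelvis, which develops in the large majority of BALB/c females on this regimen. Bladder cancer is much less frequent, so your planned collection would overlook most tumors.

Today, have your veterinarian assess the six thin mice and euthanize any at humane limits. Check the rest daily for weight loss, hunching and hematuria.

Keep the present chow. Purified feed can change which site develops cancer, and a late switch is not a proven rescue.

This week, submit both kidneys, both ureters in their entirety and the bladder from all casualties, including the three in formalin. Request pelvis and ureter sections regardless of appearance, with untreated mice for comparison. Invasive tumors would support my reading, given the normal drinking. The evidence behind it is modest, so look for other causes if none appear.

Collect the same organs from survivors near week 17, expecting further losses meanwhile. Give incidence by site, counting unexaminable mice once as negative and once as positive.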